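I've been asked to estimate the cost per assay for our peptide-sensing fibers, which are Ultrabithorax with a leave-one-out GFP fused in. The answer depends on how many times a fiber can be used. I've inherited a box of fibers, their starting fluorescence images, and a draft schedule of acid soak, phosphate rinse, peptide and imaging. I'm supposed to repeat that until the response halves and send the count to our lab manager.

Before counting cycles, I need a first cycle that works. The draft has no added salt. Once the peptide leaves, negative residues bordering its pocket are likely to grab the positive scaffold, and I could mistake that blockage for wear and price the fibers as useless.

I'll therefore add 1.25 M NaCl to both the strip (100 mM glycine-HCl, pH 2.0) and the three refolding washes (100 mM sodium phosphate, pH 8.0). I could go down to 1.0 M, but 0.5 M wouldn't screen enough. Nor will I round up to 1.5 M, where leftover fluorescence could pass for lasting performance.

Each reload will be 120 µM peptide, overnight at 25°C, in that phosphate buffer with 0.5 M NaCl. Every round needs a peptide-free control. I'll normalize to diameter, blue dityrosine signal and untreated fibers, and follow the gap between reloaded and control fibers.

The sticking explanation is an inference, and recovery is established for only one cycle. I won't quote a lifetime until I've measured it.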